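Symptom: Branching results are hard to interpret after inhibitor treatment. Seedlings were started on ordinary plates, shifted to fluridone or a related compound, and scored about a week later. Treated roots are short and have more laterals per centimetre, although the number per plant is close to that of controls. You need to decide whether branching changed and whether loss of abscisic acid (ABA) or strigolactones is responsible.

The likely cause is that laterals increased on root formed before the shift and decreased on root formed afterwards. Do not write off the density as a length artefact. Totals can cancel, and scoring only new root discards the increase, which appears to follow a temporary excess of auxin. The first two steps matter most.

1. Mark every tip when you move the seedlings, and take daily images. On unmarked plates, estimate the position from root length at transfer.
2. After three to four days, record emerged laterals and length on each side of the mark. Compare old root with old root, and new with new, in solvent controls. A higher count on old root is a true increase. Stage primordia to distinguish extra initiation from quicker emergence.
3. Calculate overall density as emerged laterals divided by the distance from the root–shoot junction to the youngest emerged lateral.
4. Add back ABA or the strigolactone analogue GR24, and expose mutants in each pathway to the inhibitor. Failed rescue and a normal mutant response argue against that hormone being the main cause.
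5. Measure auxin 8 to 24 hours after transfer in roots alone, since shoots can dilute the signal. Auxin mutants also help, but their resistance is established mostly for elongation.
6. Confirm the target. A second phytoene desaturase inhibitor should reproduce the response, or a resistant enzyme variant should suppress it.
7. Try about 20 µM retinal, which can reverse the branching changes on both sides. Assess elongation rescue by day two, as it fades by day three. Retinal depletion and its control of auxin breakdown are unproven.

Check these Arabidopsis timings against your own images, because they reflect one plate setup. By day six, early auxin excess is confounded with later carotenoid deficiency. Lifelong carotenoid mutants branch less and will not predict the early response, and seedlings germinated on inhibitor cannot be divided this way.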